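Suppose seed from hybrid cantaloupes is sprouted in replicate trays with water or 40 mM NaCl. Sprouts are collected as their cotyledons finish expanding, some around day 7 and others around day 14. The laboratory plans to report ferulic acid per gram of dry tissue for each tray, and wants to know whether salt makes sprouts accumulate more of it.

A tray's tissue comes from fast and slow sprouts, whose chemistry can differ despite their matching appearance. Call their concentrations E and L, and the slow fraction of dry mass w. Amounts add, so

C = (1 − w)E + wL.

Using 0 for water and 1 for salt, subtraction gives

C₁ − C₀ = (1 − w₀)(E₁ − E₀) + w₀(L₁ − L₀) + (w₁ − w₀)(L₁ − E₁).

The first two terms are responses within cohorts, which may differ or cancel. The third comes from the changed mixture. For illustration, let E = 1 and L = 3 under both treatments. Moving w from 0.25 to 0.50 lifts C from 1.5 to 2.0 although neither cohort responded.

Measuring C alone cannot distinguish these terms. We must therefore harvest, dry, weigh and assay each tray's cohorts separately. Fit salt, cohort and their interaction, with tray random, and judge salt within each cohort. Recomputing C₁ with w₀ removes the third term.

Evidence on the gap between E and L is sparse, so measure it in your lot. The algebra does not reveal whether speed, exposure or genotype causes it.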